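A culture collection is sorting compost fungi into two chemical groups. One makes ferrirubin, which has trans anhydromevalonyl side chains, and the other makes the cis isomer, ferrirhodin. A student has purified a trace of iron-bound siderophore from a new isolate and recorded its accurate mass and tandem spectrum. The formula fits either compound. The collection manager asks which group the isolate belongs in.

Question 1. What must happen before the isolate can be placed?

The iron must come off, because the two complexes yield similar fragments. Treat part of the aqueous sample with excess 8-hydroxyquinoline (60 °C, 30 minutes), wash five times with chloroform, and desalt the aqueous phase on C18. Verify the 52.91 Da drop, then fragment [M+H]⁺, m/z 958.47, at several ion trap settings around 35% normalized collision energy.

Question 2. Which result points to each group?

A rich spectrum with strong expulsion of internal hydroxyornithine (130.074 Da), all three acyl groups being retained, indicates trans and hence the ferrirubin group. A sparse ladder of acyl losses spaced by 112.052 Da indicates cis and hence the ferrirhodin group.

Question 3. Would a small peak at m/z 828 decide the matter?

It would not, because the cis ligand can lose an acyl group and water, totaling 130.063 Da. Measure the loss at high resolution and weigh the whole pattern. The rule has had limited testing, so an ambiguous isolate needs comparison with authentic compounds.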